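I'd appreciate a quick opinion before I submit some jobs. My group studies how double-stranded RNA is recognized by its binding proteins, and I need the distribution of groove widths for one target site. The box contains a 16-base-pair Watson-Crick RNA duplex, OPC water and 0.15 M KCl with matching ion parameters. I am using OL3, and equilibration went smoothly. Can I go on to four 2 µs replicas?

Go ahead with OL3 and OPC as planned. Long OPC runs deserve suspicion when there is a protein-RNA interface or an intricate tertiary fold to lose, and then I would ask for a comparison in SPC/E. The other known trouble, protein disorganization, arises with polarizable O3P water. Your only solute besides salt is a plain duplex, and simple RNAs like that are little affected by OPC. Run the replicas, make the usual base-pairing checks, and measure groove widths away from the fraying ends. Use the variation among replicas to estimate your uncertainty.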